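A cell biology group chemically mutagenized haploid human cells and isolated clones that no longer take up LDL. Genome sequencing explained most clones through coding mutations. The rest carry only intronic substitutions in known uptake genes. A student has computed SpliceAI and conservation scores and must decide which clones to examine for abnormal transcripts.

A substitution can disable a branchpoint and still receive a modest or zero SpliceAI score, and functional branchpoints may be poorly conserved.

**1. How should that change the selection?**

Since no lowered cutoff captures every case, the student needs an independent list. She should compare all candidates with experimental and predicted branchpoints 3–100 nucleotides before acceptors, retaining hits at positions 0, −1 and −2 relative to the branchpoint on the transcribed strand. Hits at 0 and −2 lead, particularly where the intron has no alternative branchpoint.

**2. Which nearby mutations would that comparison overlook?**

It misses those that create an acceptor dinucleotide between the branchpoint and the natural acceptor. Even weak new sites can disturb splicing, so she should flag them separately.

**3. How should she allocate and interpret the assays?**

Each class gets places beside the SpliceAI picks, with no overall sorting by score. She should look for both exon skipping and intron retention, expecting many negatives. The approach was developed for patient variants, so she should check that it recovers published examples and confirm causation in her clones by rescue.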